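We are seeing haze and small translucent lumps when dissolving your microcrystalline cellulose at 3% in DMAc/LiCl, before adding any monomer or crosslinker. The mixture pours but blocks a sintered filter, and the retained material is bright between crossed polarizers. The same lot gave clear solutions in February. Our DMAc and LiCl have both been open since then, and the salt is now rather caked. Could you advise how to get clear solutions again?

The most likely cause is water in your LiCl and DMAc. Both are hygroscopic, and the caking indicates that the salt is damp. Water competes with cellulose for the chloride that dissolves it, leaving swollen particles whose crystalline cores appear bright between crossed polarizers.

Use fresh LiCl, or grind yours and dry it overnight under vacuum at 130 to 150 °C, then cool it in a desiccator. Open a new bottle of anhydrous DMAc, or dry yours over activated 4 Å molecular sieves for two days, replacing it if it has discolored. Prepare 8% LiCl by weight under nitrogen. The cellulose also picks up moisture, so dry it overnight under vacuum at 60 °C.

The next possibility is incomplete activation. Soak the cellulose in water overnight, then exchange it twice with methanol and three times with dry DMAc, allowing 30 to 60 minutes each. This replaces the oven drying. Add the DMAc-damp cake gradually to the stirred salt solution, since dumping it in creates gel-coated lumps, and stir sealed at room temperature for 24 to 48 hours. Alternatively, heat the cellulose in DMAc at 120 to 130 °C for two hours under nitrogen, add the LiCl at about 100 °C and stir overnight as it cools. Clearing usually occurs on cooling, and stronger heating causes yellowing. Work in a fume hood, as DMAc is a reproductive toxicant absorbed through the skin.

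To distinguish the causes, run two 10 mL trials with identically activated cellulose, one with your current reagents and one with dry ones. If only the dry trial clears, moisture is confirmed. If neither does, extend the activation and try 1% cellulose. Should that also fail, please send us the lot number and your procedure.

We recommend remaking the hazy batch, because filtering removes cellulose and leaves the concentration uncertain. Storing dried LiCl in sealed, single-use portions will help prevent a recurrence.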